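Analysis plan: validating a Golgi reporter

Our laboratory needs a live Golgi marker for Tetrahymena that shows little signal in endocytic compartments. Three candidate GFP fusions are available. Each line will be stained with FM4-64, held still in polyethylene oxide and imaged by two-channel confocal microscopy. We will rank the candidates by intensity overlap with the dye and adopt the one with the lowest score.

Only cells with few or no apparent multivesicular phagosomes will be imaged and ranked. These FM4-64-accumulating structures become more frequent as mounts age, notably in polyethylene oxide, and could make a poor reporter look clean by adding GFP-free dye signal. We will replace slides often and, with GFP hidden, check each cell's full depth for large stained bodies containing smaller vesicles, applying a predefined cutoff. Since this bias is predicted rather than measured, we will plot overlap and exclusion rates against minutes since mounting before choosing a reporter.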